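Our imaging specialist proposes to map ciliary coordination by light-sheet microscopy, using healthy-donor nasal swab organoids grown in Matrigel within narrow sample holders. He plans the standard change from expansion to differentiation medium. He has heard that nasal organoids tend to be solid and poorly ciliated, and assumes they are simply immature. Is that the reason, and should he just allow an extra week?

Most people would first try waiting longer, but that stakes the imaging run on one explanation. Nasal organoids do mostly stay solid, and those remaining so carry very few visible motile cilia. Immaturity could account for both features. So could a need for a lumen, given that the ciliated surface ordinarily faces inward in Matrigel. The association alone cannot tell him which is right.

He can choose a protocol without resolving that. After ten days' expansion, four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin enlarges the lumens. A further 6–10 days in PneumaCult-ALI with 10 µM DAPT gives dense beating. Both media need changing on alternate days. Whether this improves on his standard change remains debatable, and labs' results diverge.

He should split a passage of each line between the two routes in his own holders, scoring all organoids for lumens and beating at days 10 and 14 after expansion. The mapping run should include the basal step if clearly more organoids beat with it, and omit it otherwise.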